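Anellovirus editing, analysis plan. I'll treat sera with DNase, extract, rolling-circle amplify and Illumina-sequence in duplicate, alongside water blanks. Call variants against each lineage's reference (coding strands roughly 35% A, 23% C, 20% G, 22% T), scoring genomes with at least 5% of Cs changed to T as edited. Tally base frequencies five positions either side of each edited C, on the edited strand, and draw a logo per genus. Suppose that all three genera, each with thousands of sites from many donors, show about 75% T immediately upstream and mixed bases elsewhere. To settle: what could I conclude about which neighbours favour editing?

My first question is whether a raw logo could just be showing the neighbours that cytosines already have. With 22% T, I'd expect roughly 22% of Cs to follow a T, against 75% observed. For background to explain that, TC would have to make up about 17% of all dinucleotides instead of 5%, with nearly four in five Ts followed by C. That is implausible. Even on the complementary strand, with 35% T, the gap stays large.

Next I wonder whether the favoured sites run out. A roughly 3 kb genome has about 700 Cs, perhaps 150 of them in TC. At the threshold, 35 edits would use about 26 of those, leaving plenty. Very heavily edited genomes could exhaust them, but that would weaken the apparent preference.

Could amplification errors or ordinary differences from the reference supply the pattern? Errors of roughly 0.1% per base or less fall far short of 5% of Cs, and ordinary divergence would mostly dilute a sharp motif. Amplifying a few templates could skew one sample, but hardly thousands of sites from many donors in the same direction.

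I'd conclude that editing favours cytosines immediately preceded by T in all three genera, with no strong preference evident elsewhere in the window. That is about 3.4-fold enrichment, or roughly tenfold more editing per TC than per other C, which each reference's actual TC frequency would refine. This 5′-TC preference fits APOBEC3 activity, though it doesn't identify the family member.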